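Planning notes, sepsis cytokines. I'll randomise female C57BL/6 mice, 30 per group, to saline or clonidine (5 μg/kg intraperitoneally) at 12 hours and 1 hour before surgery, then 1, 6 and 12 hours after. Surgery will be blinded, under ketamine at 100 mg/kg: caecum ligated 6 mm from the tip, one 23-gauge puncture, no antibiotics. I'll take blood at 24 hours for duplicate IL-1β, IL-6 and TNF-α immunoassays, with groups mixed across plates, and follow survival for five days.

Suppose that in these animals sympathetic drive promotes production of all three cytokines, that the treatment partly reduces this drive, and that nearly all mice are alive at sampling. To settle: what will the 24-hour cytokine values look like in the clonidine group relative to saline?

Ligation and puncture will let gut bacteria into the peritoneum, and without antibiotics the infection should still be driving cytokine production at 24 hours. Clonidine is an α2 agonist that reduces central sympathetic outflow and noradrenaline release. The doses before surgery cover the start of the response, and the later ones cover much of its development. If sympathetic drive promotes all three cytokines, removing part of that drive should remove part of the response.

Clonidine also lowers blood pressure, so could poorer perfusion be what sets the cytokine levels? It would take a substantial, sustained fall, enough to add ischaemic injury to the gut and other organs. That would tend to push cytokines up, against the expected effect. However, 5 μg/kg is only about 0.1 μg per mouse, well below the tens to hundreds of μg/kg at which I would expect marked cardiovascular depression in this species. The injections are hours apart, apart from the pair around surgery, and the last comes 12 hours before sampling. Any pressure drop should be modest and is unlikely to erase or reverse the difference.

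Both groups get the same ketamine and the same blinded surgery, and mixing them across plates keeps assay variation out of the comparison. With nearly all mice alive at sampling, I will also be comparing almost complete groups. Individual values will scatter widely, as is usual in this model, so I will analyse log concentrations. Thirty per group gives a reasonable chance of resolving a moderate shift, although I cannot predict its size. IL-6 will probably be easiest to read because it circulates at the highest levels.

At 24 hours, IL-1β, IL-6 and TNF-α should all be lower on average with clonidine than with saline, with overlapping distributions and values still above those of healthy mice.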